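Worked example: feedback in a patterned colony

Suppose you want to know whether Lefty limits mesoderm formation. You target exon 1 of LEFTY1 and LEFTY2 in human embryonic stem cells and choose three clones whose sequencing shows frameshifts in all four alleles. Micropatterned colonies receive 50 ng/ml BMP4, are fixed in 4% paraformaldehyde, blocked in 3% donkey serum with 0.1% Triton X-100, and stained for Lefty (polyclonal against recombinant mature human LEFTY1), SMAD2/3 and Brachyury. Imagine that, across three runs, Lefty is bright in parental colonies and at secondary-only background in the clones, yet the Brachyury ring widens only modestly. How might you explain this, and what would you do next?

My first question is whether Lefty is really gone. Could an antibody raised against LEFTY1 miss surviving LEFTY2? The proteins are about 96% identical, so a polyclonal should see both, and LEFTY2 carries its own frameshifts anyway. Exon 1 frameshifts can sometimes be bypassed by downstream initiation, but the product would probably lack its signal peptide, and any functional form would contain the mature domain that this antibody detects. Enough hidden Lefty to preserve feedback in three clones seems very unlikely.

I therefore turn to what else bounds the ring. Brachyury depends on Wnt as well as Nodal, so releasing Nodal from inhibition should add mesoderm mainly where Wnt is already sufficient. High BMP signalling still directs the edge towards an extraembryonic fate, inhibitors such as CER1 and DKK1 remain, and stronger Nodal signalling may divert some cells to endoderm.

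I read this as a true knockout in which Lefty is one of several limits on mesoderm. Next I would measure radial nuclear SMAD2/3 profiles in the existing images. If signalling spreads much further inward than Brachyury, I would test for a Wnt limit by adding WNT3A or removing DKK1, and stain for SOX17. If it barely spreads, I would remove CER1 to test for redundant inhibition.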